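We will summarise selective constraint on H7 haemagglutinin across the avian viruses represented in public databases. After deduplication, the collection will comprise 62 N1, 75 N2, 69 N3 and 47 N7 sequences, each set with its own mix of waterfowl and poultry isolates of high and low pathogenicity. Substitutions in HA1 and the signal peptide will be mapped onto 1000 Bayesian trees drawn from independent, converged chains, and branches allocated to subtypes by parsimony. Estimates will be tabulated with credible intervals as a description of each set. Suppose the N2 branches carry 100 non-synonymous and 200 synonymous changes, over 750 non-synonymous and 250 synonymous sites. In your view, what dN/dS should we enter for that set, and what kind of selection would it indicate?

The counts must first be scaled by the number of sites available for each kind of change. For the N2 branches, dN is 100/750, or about 0.133 substitutions per non-synonymous site, and dS is 200/250, or 0.80 substitutions per synonymous site. Because these changes are mapped along the branches of the trees, repeated substitutions at a site are already counted, and no further pairwise distance correction is needed. Dividing gives one sixth.

The sets differ in their mix of hosts and pathogenicity, which raises the question of whether sampling could distort the interpretation. It would matter if a difference between sets were being attributed to the neuraminidase subtype itself. Here, however, each estimate is offered as a description of its own set, and that mix is part of what is being described. It changes neither the calculation nor its meaning.

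Amino acid changes have accumulated at about one sixth of the synonymous rate, implying that roughly 83% of them have been removed by selection if synonymous changes are approximately neutral. This is an average over HA1 and the signal peptide, so it is compatible with a few individual sites being positively selected. The credible interval should come from the distribution of the ratio across the 1000 mapped trees.

The entry for the N2 set should be dN/dS ≈ 0.17, indicating predominantly purifying (negative) selection.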